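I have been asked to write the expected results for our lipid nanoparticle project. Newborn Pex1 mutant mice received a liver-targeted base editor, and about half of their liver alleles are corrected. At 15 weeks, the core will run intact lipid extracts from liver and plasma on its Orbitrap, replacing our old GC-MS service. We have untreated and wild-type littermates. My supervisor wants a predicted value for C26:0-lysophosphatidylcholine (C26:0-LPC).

My first impulse is to write "near wild type," as I would for total liver C26:0. But our GC-MS preparation hydrolyzed the lipids and summed their chains. The Orbitrap will resolve one minor species, which can stay high while that sum recovers. LPC also depends on phospholipid synthesis, remodeling, breakdown, clearance and possibly supply from uncorrected tissues. Nobody knows which keeps it elevated.

So I will predict roughly zero reduction in C26:0-LPC, in plasma and in the liver itself. The evidence is limited to one mouse model through about four months, so our own controls must test whether this holds with nanoparticles.

I need to reserve liver from every animal for total fatty acids and C27 bile acid intermediates, which should approach wild type and will carry the efficacy claim. For each marker that separates the controls, I will calculate rescue as (untreated − treated) / (untreated − wild type), with a confidence interval.

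If editing holds up and those markers, ABCD3 and histology recover, flat LPC does not mean failure. If they stay abnormal too, I will suspect inadequate correction.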